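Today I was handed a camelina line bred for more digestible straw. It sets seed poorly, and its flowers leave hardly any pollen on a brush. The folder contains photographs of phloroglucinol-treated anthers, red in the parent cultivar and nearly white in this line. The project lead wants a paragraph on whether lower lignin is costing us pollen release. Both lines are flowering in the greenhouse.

My first thought is that a soft endothecium cannot pull the anther open. But nothing in the folder shows a closed anther, and I cannot even be sure that anther lignin is low. The reagent mostly sees coniferaldehyde residues. These anthers could be lignified, open perfectly well and simply lack living pollen. Putting the responsible gene back would not tell me, since it might repair two unrelated faults.

I will sample at least three plants per line. The deciding job is toluidine blue sections at the equivalents of Arabidopsis anther stages 11 to 13, using the parent as my clock for septum and then stomium opening. I need the whole series because pollen can look plentiful early and vanish later. Alongside that, I will put intact anthers in Alexander stain and look for full purple grains or flattened green shells. The brush tells me nothing about what stayed behind.

If pollen is held in anthers that open late or never, I can say dehiscence fails. If they open punctually on collapsed grains, I will report abortion and list the pale stain separately.

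Then I will check whether the survivors germinate in vitro and show three nuclei with DAPI. For lignin, I will clear anthers and image the endothecium on the confocal at 405 nm, collecting 420–530 nm with settings locked. A dim wall would support reduced deposition. A bright one would suggest different composition, though I would need chemical analysis to claim it.

Poor seed set could also involve the pistil, so I will try parental pollen on this line. Reciprocal crosses of heterozygotes to the parent can follow, with under 50% heterozygous progeny signalling a gametophytic effect.

I have no good evidence on how often the stain misleads in camelina. Today's paragraph will say that lignin content or composition may be altered and that we do not yet know why shedding is low.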